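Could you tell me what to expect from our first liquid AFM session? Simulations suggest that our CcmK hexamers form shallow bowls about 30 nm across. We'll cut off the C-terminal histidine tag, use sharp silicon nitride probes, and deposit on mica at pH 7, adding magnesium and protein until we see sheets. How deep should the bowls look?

You'll be looking for slight curvature in a compliant layer whose face is stuck to a flat solid. Adhesion favours closing any gap beneath such a layer, and a bowl can't keep its shape without one.

Your cleaved hexamers may therefore show no bowls at all. They may initially fail to bind, then form level sheets as you add magnesium and protein, probably because the mica draws them down. That would look like a refutation of simulations that could be right.

Keep the tag and linker to serve as a flexible leash. Put down 50–100 ng in phosphate or MES at pH 6.5, so that the histidines attract the mica, and omit magnesium. Give islands up to an hour to develop. If your protein does curve when tethered, cross-sections should show rims on the order of a nanometre above the centres.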